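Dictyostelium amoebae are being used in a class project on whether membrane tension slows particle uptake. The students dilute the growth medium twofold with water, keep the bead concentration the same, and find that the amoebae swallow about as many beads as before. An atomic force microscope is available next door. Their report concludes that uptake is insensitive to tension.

1. What would that quick conclusion get wrong?

It equates dilution with increased tension. Cells can compensate, so tension may never have risen.

2. What should the students do?

They should try several dilutions, measure tether force on the same amoebae before and afterward, and retest uptake at the mildest dose that reproducibly raises force.

3. Can they borrow a dose from HL-60 cells?

No. Stimulated HL-60 cells can buffer 140 mOsm yet tighten at 70, but results vary between labs, and amoebae need their own check.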